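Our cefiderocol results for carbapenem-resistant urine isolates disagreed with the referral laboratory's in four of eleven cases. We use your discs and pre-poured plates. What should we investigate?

Start by comparing your zone diameters with the referral laboratory's MICs, method and breakpoints. My best bet is borderline isolates tested by different methods, but four in eleven deserves investigation.

- Check the direction of each disagreement and the carbapenemase involved. In Enterobacterales with NDM or another metallo-beta-lactamase, discs can read falsely resistant both within and below the EUCAST area of technical uncertainty, probably because MICs sit near the breakpoint and agar iron affects drug uptake. Confirm uncertain and resistant zones in these isolates by microdilution before reporting. EUCAST and CLSI breakpoints also differ.
- Ask whether they used reference microdilution in iron-depleted broth, since commercial MIC methods have had accuracy problems.
- Consider the disc and agar combination, especially if all four disagree in the same direction. Use 30 µg discs on unsupplemented Mueller-Hinton. EUCAST targets are 27 mm for E. coli ATCC 25922 and 26 mm for P. aeruginosa ATCC 27853, and a consistent offset matters even within range.
- Review inoculum and reading. Use 0.5 McFarland and 16 to 20 hours at 35 °C. Colonies within the zone count if they persist in pure culture.

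The quickest check is to retest all four alongside both controls, using current and alternative disc and agar lots, with two readers. A shift that follows a lot implicates the product, so send technical support the lot numbers, QC records and photographs. If the disagreement persists, request reference microdilution on the same subculture.

Meanwhile, alert the clinicians to any isolate you reported susceptible that the referral laboratory found resistant, and to the reverse if the patient still needs the drug.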